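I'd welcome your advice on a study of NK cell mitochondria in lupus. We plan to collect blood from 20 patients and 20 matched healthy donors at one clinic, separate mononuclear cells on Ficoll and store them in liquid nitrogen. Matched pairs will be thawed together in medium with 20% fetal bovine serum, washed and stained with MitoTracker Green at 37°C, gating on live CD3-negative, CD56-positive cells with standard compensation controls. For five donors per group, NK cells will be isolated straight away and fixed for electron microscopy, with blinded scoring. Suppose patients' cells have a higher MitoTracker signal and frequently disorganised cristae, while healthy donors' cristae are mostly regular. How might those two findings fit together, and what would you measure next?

MitoTracker Green roughly reports mitochondrial mass, so a brighter signal is compatible with damaged organelles.

Ficoll, cryoprotectant and thawing can stress mitochondria, but both groups share that handling and the healthy cristae remain regular. Handling would have to damage patients' cells selectively and extensively to explain the result. That is less likely than a pre-existing defect, and a few fresh samples would check it.

The dye is also exported by P-glycoprotein, which NK cells express, so weaker efflux could brighten patients' cells. This could affect the size of the signal difference, but it would require consistently lower pump activity in patients and wouldn't explain their cristae. Staining with verapamil, or measuring TOM20, would check the mass estimate.

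The likeliest reading is that patients' NK cells accumulate damaged mitochondria, plausibly through inadequate clearance. Alongside confirming mass, I would measure mitophagic flux with and without bafilomycin, following mitochondrial colocalisation with LC3 and lysosomes, and assess lysosomal acidity. Reduced flux would support failed clearance, whereas normal flux with raised PGC-1α and TFAM would favour compensatory biogenesis. Then relate respiration, membrane potential and superoxide to NK killing. Record hydroxychloroquine use, since it raises lysosomal pH and could contribute to a clearance defect.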